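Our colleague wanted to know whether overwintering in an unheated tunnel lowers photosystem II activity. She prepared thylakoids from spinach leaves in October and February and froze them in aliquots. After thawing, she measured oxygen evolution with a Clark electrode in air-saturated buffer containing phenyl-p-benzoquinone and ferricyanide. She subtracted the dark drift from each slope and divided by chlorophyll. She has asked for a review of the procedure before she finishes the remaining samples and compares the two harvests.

Her procedure is suitable, and she should carry on with it.

A seasonal comparison in air does go wrong with pine thylakoids. They consume oxygen in the light even with artificial acceptors present, and more strongly after cold acclimation, so the assay must be purged with nitrogen before and just after the sample goes in. Her material, however, is spinach, in which purging makes little difference. That fits the likely explanation for the uptake, since conifers have flavodiiron proteins and flowering plants do not. A winter harvest alone is no reason to change the assay.

She can finish the work as follows.

1. Calibrate the electrode at the assay temperature, and keep that temperature and the light intensity the same for both harvests.
2. Fill the chamber with a known volume of air-saturated buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. A workable buffer is 50 mM HEPES-KOH at pH 7.5 with 5 mM MgCl₂ and 100 mM sorbitol.
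3. Add the same amount of chlorophyll to each run in darkness. Her freeze-thawed membranes leak protons, so they need no uncoupler.
4. Seal the chamber without bubbles, keep it stirring and record the dark drift.
5. Illuminate for 60 seconds, fit the early linear part of the trace and subtract the drift.
6. Multiply the corrected slope in nmol/mL/min by the volume in mL and by 60, then divide by the chlorophyll in µg. This gives µmol O₂ per mg chlorophyll per hour.
7. Average repeat runs within each preparation, and compare the harvests using independent preparations as the replicates.

If the February rates are lower, she can read that in the ordinary way, as lower photosystem II activity per unit chlorophyll in the isolated thylakoids.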